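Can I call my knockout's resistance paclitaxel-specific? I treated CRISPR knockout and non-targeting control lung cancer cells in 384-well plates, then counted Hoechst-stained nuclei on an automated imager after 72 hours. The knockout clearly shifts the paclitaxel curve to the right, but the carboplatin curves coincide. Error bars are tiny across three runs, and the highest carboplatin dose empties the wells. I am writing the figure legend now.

That legend could label a carboplatin-resistant knockout as fully sensitive. Carboplatin acts slowly, and an arrested cell that will die on day five can still supply a nucleus on day three. Tiny error bars only show that the count is reproducible. Empty wells at the top dose say little about delayed death lower down, and the paclitaxel shift validates your timing for paclitaxel alone.

Image parallel plates after 72 and 120 hours of carboplatin, in three independent runs. Seed sparsely enough that untreated cells keep dividing, count an extra plate at dosing, and add lower concentrations because the IC50 usually drops. Normalize each genotype to its own untreated wells, then calculate IC50(knockout)/IC50(control) at each time. If a gap opens, check that unequal growth does not explain it, and confirm it by colony formation after washout.

Direct evidence for this masking is narrow, and the mechanism is unproven, so your curves may stay together. Until you know, write that no carboplatin difference was detected at 72 hours and that longer exposures were not tested.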